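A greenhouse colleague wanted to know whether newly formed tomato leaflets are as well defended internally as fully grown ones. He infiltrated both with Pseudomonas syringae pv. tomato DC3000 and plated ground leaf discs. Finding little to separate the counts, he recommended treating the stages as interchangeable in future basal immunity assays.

Bacterial counts reflect both the host's defenses and the pathogen's ability to disable them. In Arabidopsis, DC3000 can conceal young leaves' weaker resistance, probably through coronatine suppressing salicylic acid signaling. Evidence is mixed and tomato may differ, so he should check directly before pooling stages.

He should infiltrate both stages with equal doses of DC3000 and an available coronatine-deficient mutant, separately, then compare their young-minus-mature differences in log₁₀ CFU/cm² at 48 hours. If only the mutant grows better in young leaflets, the wild type was hiding a resistance difference.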